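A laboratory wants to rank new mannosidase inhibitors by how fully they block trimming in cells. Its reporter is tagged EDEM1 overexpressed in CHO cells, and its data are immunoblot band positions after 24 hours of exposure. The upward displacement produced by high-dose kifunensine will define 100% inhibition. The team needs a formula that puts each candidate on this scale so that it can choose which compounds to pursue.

Score each compound by the part of its shift that PNGase F removes. Run denatured vehicle and treated samples on one gel, both undigested and completely digested, with the digests next to each other.

A band's apparent mass reflects the polypeptide and everything attached to it. The shift from vehicle is therefore

B ≈ G + P,

where G is the N-glycan change and P is any other change. Digestion removes the glycans, leaving a shift

A ≈ P.

It follows that G ≈ B − A, and

Relative score ≈ 100 × (B − A) for the candidate / (B − A) for kifunensine.

Using B alone assumes that P is zero, yet EDEM1 can keep a shift after digestion following prolonged kifunensine. Magnitude cannot expose the error. Five glycans retaining one to four 162 Da mannoses each give 0.8–3.2 kDa, while EDEM1's slowly removed signal sequence would give about 2–4 kDa.

Signal retention is unproven, and evidence for the residual shift is only qualitative, so measure A for every compound. If B − A approaches the gel's resolution, this reporter cannot support a ranking.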